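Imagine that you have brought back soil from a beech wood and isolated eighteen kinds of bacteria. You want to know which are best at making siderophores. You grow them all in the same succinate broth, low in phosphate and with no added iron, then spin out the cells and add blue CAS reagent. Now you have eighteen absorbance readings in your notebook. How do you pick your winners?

How much siderophore a bacterium makes depends on what it eats, and bacteria differ in which food works best. Your bottom strain might come first on glucose. Could you simply switch everyone to glucose? No, because some that produce plenty on succinate would then look negative.

So give every strain both, in separate flasks, and a third substrate if you can manage it. Wash the inoculum, leave out iron, and sample on days three, five, and nine. Nobody gets eliminated on one diet.

Now, you lowered phosphate because it interferes with the dye. But phosphate also feeds and buffers the culture, and you may have sacrificed half your product or more. Try the full seventy millimolar on a few strains. If that works better, keep it, and dilute both supernatant and blank fivefold with water afterward.

At 630 nanometers, take blank minus sample and divide by blank. Convert that with desferrioxamine B standards in the same diluted medium, and multiply back by the dilution. Each strain competes with its personal best, and you call a close finish a draw.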